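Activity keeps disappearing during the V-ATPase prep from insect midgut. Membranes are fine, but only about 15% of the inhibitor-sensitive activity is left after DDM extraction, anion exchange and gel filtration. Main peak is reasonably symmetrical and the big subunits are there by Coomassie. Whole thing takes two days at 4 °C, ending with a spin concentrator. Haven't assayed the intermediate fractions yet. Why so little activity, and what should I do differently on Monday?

My best bet is that DDM and two columns are stripping lipids the enzyme needs. On Monday, run a small prep and assay every step, tracking total inhibitor-sensitive units as well as specific activity, since 15% could partly be ordinary yield loss.

1. Test for delipidation by preincubating the final material with about 0.1 mg/ml sonicated asolectin. If activity returns, include lipid in the column buffers and keep DDM near 0.02%. If activity drops at extraction, assay the pellet too, and compare C12E9 or LMNG.
2. V1 may be separating from Vo, which cold, high salt and ATP encourage. Free V1 has little MgATPase activity but contains A and B, so Coomassie can look fine. Blot for subunits a, d and C, or run a native gel. If they are depleted, elute with less salt, avoid chloride and nitrate where possible, and finish in one day. Detergent can also strip a single subunit while the rest stay assembled. This varies between complexes and preps, so if one stays missing, check whether extracting with less DDM retains it.
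3. The concentrator may be aggregating protein or accumulating DDM. Assay before and after, and skip it if it hurts.
4. Oxidation of the catalytic subunit can inhibit the enzyme. Try reviving an aliquot with 5 mM DTT, and keep fresh reductant and 10% glycerol throughout.

Also compare total and inhibitor-sensitive activity, because detergent can weaken bafilomycin inhibition and mimic a loss. If the columns remain the problem, replace them with a sucrose gradient.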